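Reading hastily, I would take "negative control" to mean that the protein reagent MR1/6-FP never activates T cells. It is silent when bound to a plate, but high doses supplied through dendritic cells can stimulate them. The reason is unknown.

The "neutral" nature film in dissociation research is misleading too. Viewed alone in a dim room, it brings on some of the detachment that the experimental procedure should induce, narrowing the contrast. Both controls can imitate the treatment under the conditions of actual use.

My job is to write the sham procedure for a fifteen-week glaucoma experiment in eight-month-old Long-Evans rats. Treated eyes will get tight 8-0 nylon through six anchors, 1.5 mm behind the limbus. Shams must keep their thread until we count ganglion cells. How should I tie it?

This control also contains the treatment's working component, so whatever harm it does will be subtracted from my result. Surgery day is my plate assay, and fifteen weeks of wear is actual use. Injured shams would make hypertension look milder.

The analogies can't tell me the safe tension. It is simply known that flat loops, despite admitting forceps and giving normal initial pressures, can cause sustained hypertension in three to five weeks, even in full-grown eyes. I'll specify a very loose loop, with visible gaps above the conjunctiva after the slipknot and three throws. Pressures will be taken weekly, awake, and each sham must have 80% of readings under 20 mmHg, a limit I'll first check against our baselines.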